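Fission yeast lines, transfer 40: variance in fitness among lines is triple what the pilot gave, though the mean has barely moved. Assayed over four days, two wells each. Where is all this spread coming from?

My best bet is assay variation, especially differences among the four days. Accumulating mutations usually lower the mean as they increase the variance, and two wells per line give little protection against noise.

1. Day or plate effects look like line differences when each line is measured in only one batch. Plot fitness by day and plate, then see whether the spread shrinks after accounting for both.

2. Well noise adds half its variance to a two-well mean. If duplicates disagree, check for edge evaporation, settling, clumping and uneven inocula. Standardize preculture age too, since duplicates from one preculture can agree and both be wrong.

3. Some divergence may be real. Genetic variance grows roughly in proportion to transfers, so a pilot at transfer 13 would predict about this tripling. A few extreme lines can also inflate variance while barely shifting the mean. Check those for flocculation or contamination under the microscope, and for diploids on phloxine B.

To settle it, reassay about a dozen lines, including both extremes, on three days with independent precultures, randomized positions and at least six ancestor wells per plate. If the rankings hold, the differences are heritable. If they shuffle, rerun the full set with that design and estimate the line variance in a mixed model that includes day and plate.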